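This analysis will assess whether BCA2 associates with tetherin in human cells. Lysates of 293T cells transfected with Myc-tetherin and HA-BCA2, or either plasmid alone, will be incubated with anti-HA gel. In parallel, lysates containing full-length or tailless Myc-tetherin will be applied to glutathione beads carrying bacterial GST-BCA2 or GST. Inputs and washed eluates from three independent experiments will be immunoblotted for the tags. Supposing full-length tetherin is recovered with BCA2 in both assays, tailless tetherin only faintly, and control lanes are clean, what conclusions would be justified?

Let's start with what a band means. The Myc blot reports tetherin that stayed on the beads through washing. If it had no affinity for BCA2 and simply stuck to resin, antibody or GST, we would also see it in the tetherin-only precipitation or on GST beads. Those lanes are clean, so recovery depends on BCA2.

Could tags and high abundance manufacture the association? Concentration can certainly drive weak binding. But BCA2 carries different tags and comes from different hosts in the two assays, and tailless tetherin keeps its Myc tag yet binds poorly. For an artefact to explain everything, it would have to survive the change of format and also prefer the cytoplasmic tail, exactly the part that cytosolic BCA2 could reach in a cell. General stickiness is therefore unlikely. Abundance limits what we can say about how much endogenous complex exists, but it doesn't undo the association we measured.

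We should also ask whether the tailless band is faint just because less protein was offered. Removing the tail could change expression or solubility, but the shortfall would have to be about as large as the drop in recovery, and our input lanes would show that. With comparable inputs, we can read it as weaker binding.

So we can conclude that BCA2 associates specifically with tetherin when both are expressed in human cells, that recombinant BCA2 also captures it from lysate, and that tetherin's cytoplasmic tail is needed for efficient association. The faint residual band could be weak binding elsewhere or pairing with any endogenous tetherin. Both assays contain lysate, so we haven't shown direct contact, which would take purified partners. Association at native levels would take an endogenous co-precipitation, and these results don't address ubiquitination or antiviral function.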